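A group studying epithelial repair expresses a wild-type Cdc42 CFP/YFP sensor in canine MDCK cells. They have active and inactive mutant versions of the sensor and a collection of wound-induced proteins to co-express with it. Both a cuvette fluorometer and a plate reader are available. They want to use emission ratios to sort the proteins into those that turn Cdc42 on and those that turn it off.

A sensor's ratio reflects how much of it is GTP-bound at the moment of reading, including any change caused by sample preparation. Let R be background-subtracted acceptor emission divided by donor emission. Identically prepared mutants mark its approximate limits, so define the starting position of sensor alone as

P = (R − R_inactive)/(R_active − R_inactive).

Call the denominator W. An inactivator can lower R by at most about P × W, and an activator can raise it by at most about (1 − P) × W. As P approaches zero, even a powerful GAP becomes invisible, however well matched the controls are.

Trypsinizing cells for a cuvette can change P by itself. For overexpressed TC10 sensor in HEK293T cells, it moves P from about one to about zero. It follows that GAPs should be sought there in attached cells, and GEFs in detached ones.

That behavior cannot be assumed for Cdc42 in MDCK cells. Measure P both attached and trypsinized, then test for inactivators where P is high and activators where it is low.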